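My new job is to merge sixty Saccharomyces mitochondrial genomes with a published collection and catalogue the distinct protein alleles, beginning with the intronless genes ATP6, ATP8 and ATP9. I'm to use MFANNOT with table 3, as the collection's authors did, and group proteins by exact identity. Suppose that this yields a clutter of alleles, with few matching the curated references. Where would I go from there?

Bad splice junctions would ordinarily be the first thought, but these three genes have none to get wrong.

Exact identity depends on where a sequence is cut out as well as on what it says, and I'd be letting one switch settle both. If that switch permits cuts at a motif scattered through the surroundings, identical objects will be cut out differently whenever their surroundings differ.

Table 3 is such a switch in MFANNOT, because it makes AUA eligible as a start. Initiation there hasn't been shown in yeast mitochondria, yet AT-rich spacers supply plenty of candidates. Two strains making the same protein could receive different false N-termini, and I'd count two alleles. Both would stay in frame and pass a check for internal stops. Loosening the identity threshold would merge real alleles along with the false ones.

I'll therefore separate the two decisions. Coordinates will come from a run with `-g 4`, which shares table 3's stops and still reads UGA as tryptophan. Proteins will come from my own translation of those coding sequences with table 3, and I'll correct the table in the exported records. The published genomes need the same treatment, or I'll mistake a difference between pipelines for one between collections. After confirming AUG starts against the curated references, I'll group everything again. Alleles that differed only by an upstream overhang should then collapse together.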